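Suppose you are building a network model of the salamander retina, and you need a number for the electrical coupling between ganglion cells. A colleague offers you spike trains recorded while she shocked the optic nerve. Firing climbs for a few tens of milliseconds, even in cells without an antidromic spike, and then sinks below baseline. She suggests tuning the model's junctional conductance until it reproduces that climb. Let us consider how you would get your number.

That fit would credit every extra spike to coupling and could inflate your conductance badly. Stimulating the nerve may itself change a cell's excitability, even without an antidromic spike. So first ask for the same cells in 100 µM meclofenamic acid, a gap-junction blocker, and score the climb and the dip separately. Losing the dip tells you the drug worked. If the climb persists, do not fit conductance to it. Give it a separate stimulus-dependent term, and label its mechanism unresolved, because survival supports an intrinsic origin only indirectly.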